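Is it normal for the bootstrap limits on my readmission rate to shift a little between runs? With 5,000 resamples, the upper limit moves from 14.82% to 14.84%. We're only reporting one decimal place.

Yes, that's normal. Each run draws different random resamples, so the limits wobble slightly, and a shift of 0.02 percentage points with 5,000 resamples is nothing to worry about. Both values round to 14.8%, so report that.

Set a random seed and record it with the number of resamples, so that the result reproduces exactly. If another run tips over 14.85% and rounds to 14.9%, that is the same harmless noise. You could use 50,000 resamples for the final run, which cuts the wobble about threefold, but 5,000 is enough.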